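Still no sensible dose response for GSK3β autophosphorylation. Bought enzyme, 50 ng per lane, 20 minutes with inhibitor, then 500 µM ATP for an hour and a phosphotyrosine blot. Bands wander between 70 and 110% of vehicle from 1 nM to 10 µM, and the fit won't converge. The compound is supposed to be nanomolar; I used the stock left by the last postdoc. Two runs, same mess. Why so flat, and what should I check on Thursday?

Your enzyme is almost certainly phosphorylated before you start. GSK3β autophosphorylates Tyr216 as it folds, and an inhibitor won't remove that phosphate, so 70 to 110% is probably blot noise. Dephosphorylating first is unlikely to help, because the mature enzyme is a poor tyrosine kinase.

On Thursday, blot untreated enzyme beside enzyme incubated with and without ATP. Equal bands confirm that there is nothing to inhibit.

Then measure substrate phosphorylation, using a primed peptide such as GS-2 with ADP-Glo or radiolabelled ATP. Start with 1 to 5 nM enzyme, 25 µM peptide, 10 mM MgCl2 and 10 to 25 µM ATP for 30 minutes, keeping conversion near 10%. Your 500 µM ATP could weaken a competitive inhibitor's apparent potency tenfold or more. Run ten threefold dilutions from 10 µM at constant DMSO, with a no-enzyme blank and CHIR99021 as a positive control. If you only have blotting, use recombinant tau and a phospho-Ser396 antibody.

The old stock is the lesser suspect, and these blots haven't tested it. If CHIR99021 works and your compound doesn't, make fresh stock from powder or check it by LC-MS. If Tyr216 itself is your interest, treat cells overnight so that new enzyme folds with the inhibitor present, and normalise to total GSK3β.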